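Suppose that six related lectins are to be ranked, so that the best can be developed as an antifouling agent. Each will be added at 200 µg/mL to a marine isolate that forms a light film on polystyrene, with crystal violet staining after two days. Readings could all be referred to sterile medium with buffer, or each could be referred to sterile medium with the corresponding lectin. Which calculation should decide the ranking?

The second looks more careful, but it gives every candidate its own correction, taken under conditions that differ from the test. Whenever a background shrinks in the presence of cells, such a correction takes away too much, and the candidate with the largest excess gains most.

Here the background is dye retained because of the lectin, probably on coated plastic. Bacteria may break that coating down or occupy the surface first. The ranking could therefore reward the lectin that best stains an empty well, and development would begin on a protein that does nothing to fouling. Whether these six behave so has to be checked.

Choose the first calculation, because protein background in this assay is not necessarily additive: a sterile well can stain more than a culture containing the same protein. Run both kinds of sterile well on each plate, inspect the raw values, and compare treated with buffer cultures using the common blank. Beside each result, list that lectin's interference, which is its sterile reading minus the sterile buffer reading. Where interference is large enough to change the order, rank the contenders by microscopy or viable counts of attached cells.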